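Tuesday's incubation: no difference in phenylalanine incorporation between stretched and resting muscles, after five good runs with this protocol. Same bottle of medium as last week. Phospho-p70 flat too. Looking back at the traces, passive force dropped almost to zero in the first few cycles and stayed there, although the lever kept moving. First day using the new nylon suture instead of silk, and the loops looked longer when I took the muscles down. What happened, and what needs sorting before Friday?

The nylon knots almost certainly slipped. Nylon holds knots less well than silk, and once the loops lengthened, the lever was just taking up slack. That explains the lost force, the flat phospho-p70 and the unchanged incorporation. Record Tuesday as a failed stretch and exclude it on the evidence of the traces. There's no reason to change the medium.

Before Friday, I'd do the following:

- Go back to the same braided silk as in the five good runs. Use a surgeon's knot with two extra throws on the tendon close to the muscle, and keep the loops short.
- Confirm the cause without an animal. Mount a wet nylon loop between the hooks, cycle it at your usual peak force for ten minutes, and measure it before and after. Repeat with silk. The nylon should lengthen and lose force while the silk holds.
- If both hold, the tie may have slid along the tendon, or the tendon tore. Test on a spare muscle, with an ink mark beside each knot. If both lose force, check the hooks, clamps and transducer mount for movement.
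- Run the silk on a spare muscle if you have one, and check that the muscle itself lengthens by the intended amount with each cycle.

On Friday, give each muscle a few small preconditioning cycles, including the controls, then reset length and watch the first minutes of the real trace. A gradual decline in peak force to a plateau is normal, whereas a collapse toward zero means you should stop before adding tracer. Use the five good runs to set a cutoff, such as half their usual force at the same point. You can retie a muscle that slips during preconditioning, but replace one that fails partway through the protocol.

If you can't get silk in time, braided polyester is the next best choice, or use tendon clamps. Give either the same bench test first.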